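Fluorescent cargo can drain from the Golgi at normal speed in cells lacking the sorting factor AP-1. It escapes through tubules that depend on microtubules, and the defect shows once those are disrupted too. An outcome with two supports can survive the loss of one.

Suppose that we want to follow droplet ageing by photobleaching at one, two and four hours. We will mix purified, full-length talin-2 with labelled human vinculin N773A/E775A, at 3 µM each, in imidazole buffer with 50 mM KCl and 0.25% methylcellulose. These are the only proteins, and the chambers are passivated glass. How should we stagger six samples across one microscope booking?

The timetable assumes that one alteration abolishes a state, which fails whenever something else maintains it. Here the state is closed vinculin, whose head is known to grip its tail at two contacts. N773A/E775A weakens one, much as deleting AP-1 removes one exit, and the other keeps the protein shut. There will be essentially no droplets to bleach.

Before booking, make full-length vinculin with both contacts disrupted, adding K944Q, R945Q and K1061Q to N773A/E775A. The isolated talin-binding D1 domain will not serve. Titrate equimolar mixtures from 1 to 6 µM, and confirm round, fusing droplets after an hour at room temperature. Then space the mixing times by the length of one imaging session, so that samples are compared at equal ages.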